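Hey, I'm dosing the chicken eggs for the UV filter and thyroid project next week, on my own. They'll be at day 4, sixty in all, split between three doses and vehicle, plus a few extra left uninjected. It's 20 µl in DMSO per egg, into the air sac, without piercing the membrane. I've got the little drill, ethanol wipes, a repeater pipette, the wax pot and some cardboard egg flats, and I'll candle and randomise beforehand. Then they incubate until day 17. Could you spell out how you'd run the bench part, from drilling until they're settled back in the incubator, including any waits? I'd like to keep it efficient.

What would the efficient routine be? I'd drill all sixty, dose them, wax them and leave them upright in the flats to absorb. Does anything about these eggs argue against that?

Is cooling the problem? A short spell at room temperature is usually tolerated at day 4, and small batches keep it short. Ethanol matters little once it has dried.

Where does the drop actually go? With the blunt end up, it lands on the inner membrane. The yolk floats and turns so that the embryo is uppermost, just beneath that spot. DMSO crosses membranes readily, so leaving the membrane intact offers little protection. An upright wait could hold nearly neat solvent over a tiny embryo and its vessels. Your vehicle group might reveal the deaths, but only after you had lost the eggs.

Can I separate the drop from the embryo? Yes. On its side, the egg keeps its air sac at the blunt end while the embryo floats to the upper flank. The dose can then enter farther from it. I can't predict how many embryos this saves, but I think the risk is real, and avoiding it costs almost nothing.

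So I'd skip the upright absorption wait. Melt the wax first, and have the solutions fully liquid, since DMSO freezes near 18°C. Arrange the flats to cradle eggs sideways. Take out about ten eggs at a time, balanced across groups. Wipe the marked blunt ends, let them dry for a minute, and drill that batch.

Then finish each egg before dosing the next. Deliver the 20 µl, using a separate tip for each solution, seal with wax, and lay it on its side as soon as the wax sets, within seconds. Return each batch straight to the incubator, still horizontal, with the uninjected eggs handled alongside. Leave them still for about an hour, then resume normal turning on their sides.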